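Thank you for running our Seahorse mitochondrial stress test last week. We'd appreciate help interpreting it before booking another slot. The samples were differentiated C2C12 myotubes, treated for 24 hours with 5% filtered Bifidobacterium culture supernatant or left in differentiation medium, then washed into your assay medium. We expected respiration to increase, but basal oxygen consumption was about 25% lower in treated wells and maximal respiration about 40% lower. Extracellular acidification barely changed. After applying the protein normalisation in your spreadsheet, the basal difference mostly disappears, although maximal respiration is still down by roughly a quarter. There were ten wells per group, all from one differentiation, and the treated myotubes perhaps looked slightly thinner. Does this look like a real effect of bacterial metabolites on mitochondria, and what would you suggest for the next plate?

Possibly, but this plate can't establish it. The basal drop mostly tracks lower protein, which fits thinner or fewer myotubes. The remaining maximal deficit is worth pursuing, although ten wells from one differentiation are one biological replicate.

I'd address these explanations, likeliest first:

- Broth or fermentation acids affected the myotubes. If you used MRS, 5% alone harms some cell lines, though yours may tolerate it. Compare untreated cells, supernatant, uninoculated broth, and broth with matched acetate and lactate, all at the same dose and pH.
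- Atrophy or poorer differentiation lowered mitochondrial content. Measure diameter and fusion index on a sister plate, and photograph wells before and after the run to catch detachment.
- FCCP was suboptimal for treated cells. Titrate about 0.5 to 3 µM in both groups first.

Before booking, check the existing traces. Confirm that respiration after rotenone and antimycin A was subtracted, and look for a rapidly fading FCCP response, which suggests overdosing or inadequate substrate. Also titrate plain broth on myotubes for 24 hours, from 5% down to about 0.1%. Use the highest dose that leaves viability and protein near normal, since a badly damaged broth control makes the comparison unreliable.

Then use five or six wells per condition, scattered across the plate, with 10 mM glucose, 1 mM pyruvate and 2 mM glutamine. Add two lower doses with matching broth if space allows, and repeat across three differentiations with independent supernatant batches.

At a tolerated dose, a deficit beyond plain broth implicates bacterial products, and one beyond the acid control suggests something besides acetate and lactate. Citrate synthase activity would then help distinguish fewer mitochondria from impaired ones.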